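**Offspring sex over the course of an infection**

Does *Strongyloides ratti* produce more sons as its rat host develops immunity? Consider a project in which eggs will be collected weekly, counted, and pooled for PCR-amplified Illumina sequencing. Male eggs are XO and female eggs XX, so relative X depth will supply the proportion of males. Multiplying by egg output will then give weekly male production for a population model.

Such a model risks counting sons that don't exist. XX infective larvae, sequenced this way, show X:autosome ratios near 0.7, mimicking 60% males. Support for that value is limited to one dataset, and laboratories' results vary, so first measure the ratio, b, in known females, matching protocol and stage as closely as possible.

For egg pools with ratio R, the male fraction is then 2(1 − R/b), assuming shared bias and equal DNA per egg, though accuracy in practice remains undetermined. Try this in the model if females fall below 1, and otherwise use 2(1 − R).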